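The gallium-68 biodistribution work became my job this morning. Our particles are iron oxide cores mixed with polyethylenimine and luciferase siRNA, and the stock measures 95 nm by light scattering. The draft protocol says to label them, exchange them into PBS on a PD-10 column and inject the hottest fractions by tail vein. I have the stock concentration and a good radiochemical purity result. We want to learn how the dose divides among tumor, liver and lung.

I must pass the pooled fractions through a sterile 0.22 µm PVDF filter before working out any dose. These complexes are held together by charge, and desalting into PBS can itself turn some into micron-sized clumps. Injected directly, those could stick in pulmonary capillaries and masquerade as lung delivery. Neither the stock's size nor its radiochemical purity would warn me.

At 95 nm, the main population should pass, and I can budget for losing about a fifth. I will measure the filtrate's activity per milliliter and read its particle concentration from a fluorescence curve made with the same particles. Then injection volume = dose per kilogram × body mass ÷ filtrate concentration. The sample could be twentyfold weaker than stock, so I must check that a permitted volume holds enough gallium-68.

First I will rehearse with nonradioactive gallium, sizing after labeling, desalting and filtration. I want one population, a polydispersity index below about 0.3, and free siRNA on a gel only when heparin is added. The support comes from one particle platform, and the lung benefit is inferred, so I will verify size and recovery myself.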